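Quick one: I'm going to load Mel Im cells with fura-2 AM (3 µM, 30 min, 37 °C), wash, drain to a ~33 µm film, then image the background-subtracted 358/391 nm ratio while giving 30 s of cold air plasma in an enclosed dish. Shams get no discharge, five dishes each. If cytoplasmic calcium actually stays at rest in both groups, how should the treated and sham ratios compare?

Excitation at 358 nm is near fura-2's calcium-insensitive point, while the 391 nm signal falls as calcium binds. Their ratio cancels dye concentration and path length, so a false response requires something that affects the two channels unequally.

Oxidation is one candidate, since a 33 µm film gives reactive species little distance to travel. However, the shortest-lived species react near the surface, and those reaching the cells meet membranes and millimolar thiols that greatly outnumber the dye. Simple dye loss also cancels. A substantial shift would need a sizeable pool of altered fluorescent product, or enough loss for background errors to dominate, and neither is likely in 30 seconds.

Acidification is also plausible in so little liquid. The dye is cytoplasmic, though, where buffering blunts the change. A fall of a few tenths of a pH unit weakens calcium binding only modestly and would, if anything, lower the resting ratio slightly.

Finally, air discharges emit nitrogen bands near 358 and 391 nm, which could excite the dye. This glow is normally feeble beside focused microscope illumination, little passes the green emission filter, and any contribution ends with the discharge.

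Treated and sham ratios should therefore be essentially the same, both remaining near baseline, with differences of roughly a few percent at most. Inspecting the raw 358 nm trace will reveal any serious dye loss. A large, sustained ratio rise would not be expected with calcium at rest.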